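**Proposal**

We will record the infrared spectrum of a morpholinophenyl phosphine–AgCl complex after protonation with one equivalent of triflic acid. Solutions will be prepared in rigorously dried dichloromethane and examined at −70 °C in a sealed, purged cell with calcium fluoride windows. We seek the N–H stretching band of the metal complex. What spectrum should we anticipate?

**Review**

Interference from water bands should be slight, given the dried solvent and purged cell. My reservation is that the metal is both mobile and able to form an insoluble salt. Once a solid starts removing it, the vacated donor atom can compete for the proton. I therefore suspect you will get suspended AgCl and metal-free protonated ligand, whose bands could be misassigned to the complex.

This is an extrapolation from a bulky dimethylaminophenyl analogue, which gives phosphonium salt with cold triflic acid. HBF₄, although untested, is probably no safer. That analogue survives cold HCl, apparently because chloride binds silver to give an ammonium/P–AgCl₂⁻ zwitterion.

Please trial one equivalent of 4 M HCl in dioxane (0.25 µL per µmol), added at dry ice temperature, by NMR first. An intact product should show an N–H and a proton-decoupled ³¹P doublet. The analogue's doublet emerges on warming from −70 °C to between −60 and −50 °C, just short of decomposition. Establish your own ligand's limit, and keep the infrared cell below it.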